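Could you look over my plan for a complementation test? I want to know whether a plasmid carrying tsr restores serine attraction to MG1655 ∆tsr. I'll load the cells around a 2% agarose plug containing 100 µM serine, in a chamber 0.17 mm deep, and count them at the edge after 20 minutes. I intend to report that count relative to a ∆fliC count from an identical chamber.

That calculation could show a rescue even if your plasmid does nothing. At 20 minutes, ∆fliC cells are absent from the plug's immediate surroundings, so unattracted swimmers would look enriched by comparison. The bare zone is neither a neutral baseline nor evidence of repulsion.

Divide instead by the count for ∆tsr carrying empty vector at a serine plug, in the same distance band. Also run wild type at a buffer-only plug as a second swimming baseline, and at serine as the positive control. Claim rescue only if your strain accumulates above both baselines.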